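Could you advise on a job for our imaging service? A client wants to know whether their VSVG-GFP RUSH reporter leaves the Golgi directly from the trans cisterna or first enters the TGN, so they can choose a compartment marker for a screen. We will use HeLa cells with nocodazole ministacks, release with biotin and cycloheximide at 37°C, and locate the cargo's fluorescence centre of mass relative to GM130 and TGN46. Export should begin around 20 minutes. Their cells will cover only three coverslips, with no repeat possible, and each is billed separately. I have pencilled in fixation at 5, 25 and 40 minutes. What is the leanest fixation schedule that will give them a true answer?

Picture the two possible journeys next to each other. In both, the reporter leaves the ER, enters the cis Golgi and crosses the stack. They separate only at the end, when its position either levels off short of TGN46 or continues towards it. A five-minute coverslip looks the same in both cases, so it buys the client nothing for this question.

At 25 minutes, export has barely begun. The centre of mass averages all the cargo in a ministack, including late arrivals, so it could lie short of the TGN on either route. That leaves 40 minutes as your only late measurement, and one position cannot distinguish cargo that has stopped advancing from cargo still on its way. You need two late positions, well separated, while the Golgi is emptying. Forty and 60 minutes provide that, whereas waiting much longer risks losing the signal.

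Cycloheximide limits fresh cargo that would drag the average backwards, and nocodazole ministacks still export cargo, so neither needs changing. GM130 and TGN46 provide a ruler within each ministack, which removes the need for a baseline coverslip. Many ministacks can be measured on each, and the trans cisterna should lie very roughly two-thirds of the way along that ruler.

Both coverslips do share one blind spot. If cargo waits in the trans cisterna and then crosses the TGN very quickly, too little will be there to shift the average. No fixation schedule excludes that, but the place where cargo waits is what matters when choosing a screening marker.

Fix two coverslips, at 40 and 60 minutes. A stable position short of TGN46 as Golgi fluorescence falls supports a trans-cisternal marker, while arrival at or continued movement towards TGN46 favours a TGN marker. I am reasonably confident this will settle the marker choice. Report the result as the last compartment where cargo detectably accumulates, since rapid passage through the TGN could be missed.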